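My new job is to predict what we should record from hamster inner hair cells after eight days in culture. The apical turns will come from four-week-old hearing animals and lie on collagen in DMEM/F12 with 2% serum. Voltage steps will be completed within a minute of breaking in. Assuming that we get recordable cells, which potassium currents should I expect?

Rundown during dialysis shouldn't matter much with recordings that brief.

The eight days beforehand bother me more. I am tempted to predict the currents from the animal's age, but age is a poor guide if adulthood in a cell has to be continually renewed by a signal that dissection takes away.

Inner hair cells get such a signal from transducer channels open at rest, and our medium has enough calcium to close most of them. I therefore suspect too little fast outward current, which we could misreport as a peculiarity of hamsters.

Gerbil cells give me a guide. They stay recordable for at least eight days, losing BK by about day 5 in ordinary medium and regaining roughly 100 pA of immature I_K1 by day 8. Hamster timings and sizes could differ. I'll provisionally predict a slow delayed rectifier plus I_K1, and check against acute hamster tissue. I'll also grow sister explants with about 2.2 mM HEDTA, verifying 40 µM free calcium. That helps preserve BK in gerbils, and if my suspicion is right, those sisters should keep more of it on day 8.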